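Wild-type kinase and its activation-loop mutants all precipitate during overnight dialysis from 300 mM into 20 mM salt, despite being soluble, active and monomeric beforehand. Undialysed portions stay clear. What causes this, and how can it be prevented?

The likeliest cause is low ionic strength. Salt screens attractions between charged patches, and many kinases aggregate at 20 mM. Since every variant precipitates, the mutations are unlikely to matter.

1. Keep 150 to 300 mM NaCl in the dialysis buffer, with 5 to 10% glycerol and 0.5 mM TCEP.
2. Check the pH at 4 °C and keep it at least one unit from the pI, where solubility is lowest.
3. If ion exchange requires less salt, dilute to about 100 mM just before loading. For assays, dilute directly into the reaction.

To find the limit, hold aliquots overnight at 20, 75, 150 and 300 mM salt, matching pH and protein concentration, then spin and measure soluble protein. If all stay clear, suspect the dialysis itself and use a desalting column.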